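A clear zone around a meropenem disk after one night suggests that the antibiotic left no survivors. Yet with bacteria that make certain drug-degrading enzymes, colonies can appear there by 40 hours. The survivors were present all along, growing too slowly for the routine reading.

Likewise, the drug Yoda1 dehydrates red blood cells within minutes in calcium-rich saline, but needs hours in culture medium, probably because calcium is scarcer there. On the saline timetable, it looks inactive. In both cases, a schedule suited to quick responses turns "not yet" into "never".

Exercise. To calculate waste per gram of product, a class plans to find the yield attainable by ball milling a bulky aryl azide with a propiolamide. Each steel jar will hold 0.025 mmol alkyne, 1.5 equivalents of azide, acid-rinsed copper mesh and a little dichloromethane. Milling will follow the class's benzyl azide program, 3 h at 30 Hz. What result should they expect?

Solution. A hindered reactant has inherited an easy one's timetable, so an unfinished process may be recorded as a poor one. The bulky azide corresponds to the slow bacteria, and the jar's contents to the medium that sets the drug's pace. Expect a low yield, perhaps a tenth, and a waste figure that is unfair to mesh.

The analogies suggest waiting, but cannot tell you that an additive matters too. Sodium ascorbate can roughly triple the 3 h yield, even though the copper is already metallic. It may free Cu(I) from surface oxides, although this is unproven.

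After checking the azide's heat and impact stability and removing residual sodium azide, the class should add one equivalent of ascorbate, about 5 mg. They should measure conversion by NMR against an internal standard at 3, 6 and 8 h, continuing while it rises. Yields near four-fifths are possible, though few substrates have been examined. The waste calculation should use the yield isolated once conversion levels off.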